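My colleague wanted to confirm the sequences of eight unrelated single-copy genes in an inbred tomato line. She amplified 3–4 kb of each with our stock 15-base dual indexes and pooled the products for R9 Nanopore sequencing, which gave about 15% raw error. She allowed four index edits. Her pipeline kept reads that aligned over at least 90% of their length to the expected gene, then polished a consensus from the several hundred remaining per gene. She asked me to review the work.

The four-edit allowance deserves a look, because it is hazardous when a noisy pool contains the same marker from many specimens. Damaged tags and chance matches to flanking sequence send reads to the wrong bin. Since those reads resemble the intended target, they align with it and feed another specimen's differences into the consensus. In that design I would ask for two edits and further sequencing.

Her pool, however, contains eight unrelated genes, each represented once. A read in the wrong bin comes from a different gene and cannot align over 90% of its length to the expected one. It is discarded before polishing. Tightening the index match would mostly cost her good reads, so her ordinary workflow can stand:

1. Keep the existing assignments at four edits, with primer tolerance set separately.
2. Apply the usual quality and length filters, and retain the alignment requirement.
3. Count the surviving reads for each gene. Several hundred is comfortably beyond a minimum of 30 and a planning target of 100.
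4. Look through the alignments for a second population of reads, as in any amplicon job. An unintended product of the same PCR carries the correct indexes, so this check is needed at any matching threshold.
5. Build and polish one consensus for each gene.
6. Compare each with the tomato reference, listing substitutions and indels separately. Residual Nanopore errors often involve indels, especially in homopolymers, so confirm any consequential difference by Sanger sequencing.

If she wants to know whether more depth would help, she can draw repeated random subsets of several sizes and compare their consensuses with an independently determined sequence from this line. More sequencing is worthwhile if error is still declining at her present coverage.

I approved the analysis as run. There is no reason to repeat the demultiplexing, and she can proceed to reporting the eight sequences.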